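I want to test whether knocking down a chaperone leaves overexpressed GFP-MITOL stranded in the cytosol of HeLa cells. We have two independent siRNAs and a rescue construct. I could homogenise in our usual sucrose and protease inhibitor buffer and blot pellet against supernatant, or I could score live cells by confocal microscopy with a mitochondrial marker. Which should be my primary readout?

Off-target silencing is what most readers will raise, but your second siRNA and rescue cover it. The important difference is that one route leaves your protein in a reactive mixture before reading it, allowing the original form to be lost along the way. Some vaccine proteins show that pattern, going into warm adjuvant intact and becoming unrecognisable to antibodies within days, by an unknown mechanism.

Your mixture is the homogenate, and the change at risk mimics your phenotype. MITOL freed after lysis would be counted as MITOL that never arrived, exaggerating the stranded pool even in controls.

Choose the microscope. Tagged MITOL can shed substantially into the cytosolic fraction despite its four transmembrane segments, probably because the ATPase p97 stays active. If you want a supporting blot, add the p97 inhibitor NMS-873 at lysis, starting at 10 µM, and use cold, stepwise spins at 3,000 × g and 100,000 × g. Include vehicle, as the inhibitor's own effect is unconfirmed. Call the protein stranded only if it also looks dispersed in intact cells.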